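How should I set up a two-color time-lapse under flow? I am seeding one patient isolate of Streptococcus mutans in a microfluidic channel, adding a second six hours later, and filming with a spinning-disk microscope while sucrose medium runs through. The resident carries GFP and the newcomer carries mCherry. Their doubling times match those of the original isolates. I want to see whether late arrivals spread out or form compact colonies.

Make a red resident and a green newcomer too, before filming any pair. Compact colonies could come from the mCherry construct, which can aggregate one isolate without affecting another. Normal doubling times say little about where cells settle. How often this happens is unknown, so check under your own flow conditions.

Run the four tagged strains and both parents in separate channels, counterstain them alike, and compare coverage, clump size and thickness. Discard versions that differ from their parent beyond replicate variation, then choose your red and green partners from those remaining.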